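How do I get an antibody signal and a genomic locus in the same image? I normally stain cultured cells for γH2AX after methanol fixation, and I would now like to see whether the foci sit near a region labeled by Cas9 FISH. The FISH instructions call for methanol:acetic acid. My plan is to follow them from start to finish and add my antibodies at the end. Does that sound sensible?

Best answer: Reverse the order. Methanol:acetic acid extracts histones, leaving little γH2AX for antibodies to find, whereas finished staining survives it without crosslinking. Fix in cold methanol and complete both primary and fluorescent secondary incubations. Then apply fresh 1:1 methanol:acetic acid for 20 minutes at −20°C, wash in PBS and do your FISH. Focus numbers should stay about the same, although contrast and measured colocalization can decline. Labs report mixed results, so check your final counts against a methanol-only coverslip, especially after mild damage, where losses show most clearly.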